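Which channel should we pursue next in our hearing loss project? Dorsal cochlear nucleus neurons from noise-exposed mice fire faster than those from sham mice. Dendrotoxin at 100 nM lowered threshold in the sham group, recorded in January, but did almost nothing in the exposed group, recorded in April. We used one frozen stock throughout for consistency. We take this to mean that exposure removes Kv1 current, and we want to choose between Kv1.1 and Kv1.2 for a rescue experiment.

You cannot choose a rescue target yet, because the exposed group also received toxin that was three months older. Dissolved dendrotoxin can become less potent in the freezer within weeks, even if you followed the supplier's directions. That alone could produce your pattern. The January response establishes activity only in January.

First, list the dissolution and recording dates, and graph each cell's response against stock age within each group. A decline would be a warning, although uniformly small April responses would settle nothing.

Second, and most importantly, deliver leftover toxin through your usual tubing to a dependable preparation. Purkinje cells should show more spontaneous inhibitory currents, provided you leave inhibition intact. Success supports the April recordings. Failure leaves them uninterpretable, because you cannot tell when the activity went.

Third, if you cannot verify the stock, dissolve a new vial, confirm that it works, and interleave sham and exposed animals. Fix an age exclusion rule beforehand and aim to finish in about four weeks. That window comes from limited experience, so run positive controls alongside.

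Fourth, design for a threshold change of merely 1.5 to 4 mV. Silence fast synaptic transmission to remove effects on release, and record spontaneous rate with no current. Then bring each cell back to its own pre-toxin interspike voltage, since a depolarized cell has fewer available sodium channels and may show no threshold drop. Measure at 10 V/s on a peak-aligned mean of at least 50 spikes per condition.

Fifth, deliver progressively larger one-second steps and obtain the maximum sustained rate from their closing 200 ms. Examine single cells too, as opposite shifts can average away.

Finally, estimate the difference in toxin effect between groups with a confidence interval. If exposed cells still respond less to proven toxin, it becomes worthwhile to ask which subunit to restore.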